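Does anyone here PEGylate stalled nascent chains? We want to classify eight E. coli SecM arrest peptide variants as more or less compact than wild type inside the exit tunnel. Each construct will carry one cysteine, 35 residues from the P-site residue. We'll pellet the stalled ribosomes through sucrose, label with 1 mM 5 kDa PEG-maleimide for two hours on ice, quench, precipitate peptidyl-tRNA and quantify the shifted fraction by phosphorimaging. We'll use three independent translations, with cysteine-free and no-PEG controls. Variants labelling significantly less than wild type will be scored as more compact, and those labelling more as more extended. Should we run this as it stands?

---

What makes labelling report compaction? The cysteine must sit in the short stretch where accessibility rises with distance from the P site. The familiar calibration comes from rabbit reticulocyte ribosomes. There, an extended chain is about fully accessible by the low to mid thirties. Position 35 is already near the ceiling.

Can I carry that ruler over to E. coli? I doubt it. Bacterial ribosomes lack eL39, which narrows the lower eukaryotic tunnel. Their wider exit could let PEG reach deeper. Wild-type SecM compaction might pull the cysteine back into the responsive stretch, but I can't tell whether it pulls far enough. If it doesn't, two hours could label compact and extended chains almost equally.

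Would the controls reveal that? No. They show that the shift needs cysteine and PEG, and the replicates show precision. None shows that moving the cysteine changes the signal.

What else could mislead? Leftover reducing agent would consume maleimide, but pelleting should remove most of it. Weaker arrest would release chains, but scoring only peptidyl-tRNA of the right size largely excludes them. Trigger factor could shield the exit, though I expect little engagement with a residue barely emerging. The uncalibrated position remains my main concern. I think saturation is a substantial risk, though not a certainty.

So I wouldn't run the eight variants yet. Would moving the cysteine to the midpoint of a wild-type curve be enough? Only if every variant shares the same ceiling. A shifted fraction reflects both how exposed the site is and how well that construct labels once exposed. One number can't separate them.

Do the ceilings really differ? Geometry can't tell me, and the answer rests on a small amount of experimental data. They do. Cysteines outside the tunnel plateau well short of complete labelling, and extended variants can level off at little more than half the value of compact wild type. Position 35 is already on that plateau, so an extended variant can label less and be scored as compact. At a deeper site, its low ceiling could still mask its greater exposure. Could I just invert the rule? No, because compact variants can have low ceilings too.

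Each construct therefore needs its own curve, which will also reveal any difference in ceilings. I would place single cysteines at about 20, 25, 30, 35, 40 and 45 residues in wild type and all eight variants, including a known extended chain as a reference. Label them identically, divide by each construct's outer plateau, and locate where labelling falls through half of it. More protected residues means greater compaction. Position 35 alone supports only a statement about accessibility.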